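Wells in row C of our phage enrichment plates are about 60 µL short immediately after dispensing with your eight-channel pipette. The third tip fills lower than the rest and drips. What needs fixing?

The third channel has an air leak, most likely where the tip seals onto its cone. Fit fresh tips of the recommended type, pressing evenly across all eight. Then draw up your usual volume of water and hold the pipette upright for 20 seconds. If no drop forms, it was just tip seating.

If that channel still drips, clean its cone and inspect it for cracks, looseness or a worn O-ring, if your model has them. Swapping the ring with a neighbour's is a quick test: if the leak moves, replace the ring. If it stays and the cone looks sound, the internal piston seal is the likely cause, and needs replacing according to the manual or by our service team. Ask for cleaning as well if culture has been drawn inside.

Before using it again, weigh several dispenses of water from that channel and a neighbour. Each microlitre should weigh about 1 mg, so a 60 µL shortfall will be obvious.

Meanwhile, fill row C with a single-channel pipette. You can top up freshly loaded wells, but repeat any plates where culture or phage may have dripped into other wells.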